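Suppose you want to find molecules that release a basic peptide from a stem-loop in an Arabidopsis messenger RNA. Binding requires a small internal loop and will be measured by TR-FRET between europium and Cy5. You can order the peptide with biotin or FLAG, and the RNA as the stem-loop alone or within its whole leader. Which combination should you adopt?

TR-FRET reports that two dyes are close together, whether or not the intended binding site brought them there.

**1. Why not adopt the brightest combination?**

Brightness can select for nonspecific signal. With Tat peptide and TAR RNA, biotin-streptavidin detection on either partner gives signal without the RNA's binding bulge, as does full-length TAR. FLAG-peptide, europium anti-FLAG and a short Cy5 hairpin give a weaker signal that inhibitors suppress.

**2. What should you measure first?**

For each combination, read the 665/615 nm emission ratio against wells lacking peptide. Replace each partner in turn with an identically labeled binding-site mutant, such as RNA lacking the internal loop. The ratio should drop well toward background. Then add excess unlabeled peptide or RNA to the original pair. Wild-type versions should compete, and mutant versions should not.

**3. Does the Tat result settle the plant design?**

No, because those failures are established for only one pair in one buffer. Run the checks on your own reagents, change the detection system or RNA construct if they fail, and optimize only a combination that passes.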